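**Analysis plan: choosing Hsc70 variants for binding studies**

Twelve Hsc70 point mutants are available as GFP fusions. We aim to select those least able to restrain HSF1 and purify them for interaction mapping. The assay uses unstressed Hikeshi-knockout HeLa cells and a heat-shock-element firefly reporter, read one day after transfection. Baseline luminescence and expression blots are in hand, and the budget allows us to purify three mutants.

The customary ranking, by how little each overexpressed mutant lowers luminescence, could select the wrong proteins. These fusions will remain largely cytoplasmic without Hikeshi, and even wild-type Hsc70 is likely to increase the light. Differences could therefore reflect how each mutant handles luciferase, itself an HSP70 client.

We will first rebuild the entire panel, including wild type, with a classical nuclear localization signal. Only constructs with comparable nuclear abundance by imaging will be ranked. Untargeted and export-tagged wild type will serve as compartment controls, and Hikeshi re-expression as an independent rescue.

At each dose, we will calculate R as reporter light divided by light from the same firefly variant expressed constitutively in parallel wells. The score will be:

Repression = 1 − R(construct)/R(empty vector).

Provided nuclear wild type represses, the three lowest-scoring mutants that also fail to reduce HSPA1A and DNAJB1 RNA will advance.

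Because enzyme stabilization remains an unproven explanation, we will also measure constitutive luciferase retention, dividing light after two hours in 25 μg/ml cycloheximide by untreated light.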